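A hasty reader of averaged questionnaires might decide that a rubber hand's sidedness hardly affects the illusion of owning it. In fact, a wrong-sided hand reduces ownership, but ratings of duplicated touch stay high and blur the difference.

Likewise, an antibody detecting both mature and immature glucocerebrosidase can make diseased cortex look normal, since one form of the enzyme rises as the other falls. Both totals obscure a change by merging parts that disagree.

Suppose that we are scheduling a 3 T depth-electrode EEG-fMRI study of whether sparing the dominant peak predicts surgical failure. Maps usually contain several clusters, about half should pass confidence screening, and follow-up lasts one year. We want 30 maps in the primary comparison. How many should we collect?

Sixty would suffice only if all spared peaks belonged together. Complete misses, like ownership or mature enzyme, carry the signal. Resections of weaker clusters often succeed, possibly because electrode artefact misranks the focus, and pooling them can make a strong predictor look mediocre. Separating them costs sample size, since partial cases make up roughly 40% of retained maps.

1. Collect about 100 maps, expecting 50 to pass and 30 to be unambiguous.
2. Compare maps with the peak resected against maps with no significant cluster resected.
3. Report those with a spared peak but some activation removed as indeterminate.
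4. Other labs' results are mixed, so check our category proportions early, and compare pooled with separate outcomes as a sensitivity analysis.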